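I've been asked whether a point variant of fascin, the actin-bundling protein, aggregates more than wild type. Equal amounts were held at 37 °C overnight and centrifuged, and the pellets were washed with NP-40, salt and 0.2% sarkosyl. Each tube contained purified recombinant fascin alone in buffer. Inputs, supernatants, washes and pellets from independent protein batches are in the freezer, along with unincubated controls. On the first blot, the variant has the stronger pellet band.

These tubes held fascin and buffer, with no actin to bundle. That settles how I can read the pellets. In tissue, gentle washes leave filaments behind, probably with their binding partners attached, and a change in that large working pool can swamp or even reverse the apparent change in aggregates. There I would need a harsher preparation, shown to clear actin while keeping a known aggregate. Here fascin has no filaments to ride down on, so the ordinary sedimentation comparison answers the question. Stronger washing would only risk dissolving some of what I want to count.

My plan is as follows.

1. I'll confirm from the bench record that both proteins had the same concentration, buffer, incubation time and spins.

2. I'll dissolve every pellet in the same volume of 8 M urea with 1% SDS, without boiling.

3. I'll run known proportions of input, supernatant, washes and pellet, keeping variant and wild type from each round on one gel. A dilution series will tell me whether the bands lie in the linear range.

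4. After correcting for the proportion loaded, I'll calculate the insoluble fraction as pellet signal divided by input signal. The fractions should add up to roughly the input, and a large shortfall would send me looking for handling losses.

5. I'll do the same for the unincubated controls, to separate material that formed overnight from anything already in the stocks.

6. I'll compare variant with wild type using independent batches as the replicates, and give the difference with a confidence interval.

If the stronger band holds up across batches, I'll report that the variant forms more detergent-insoluble aggregate under these conditions. The frozen fractions are all I need, so I can start the gels today.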